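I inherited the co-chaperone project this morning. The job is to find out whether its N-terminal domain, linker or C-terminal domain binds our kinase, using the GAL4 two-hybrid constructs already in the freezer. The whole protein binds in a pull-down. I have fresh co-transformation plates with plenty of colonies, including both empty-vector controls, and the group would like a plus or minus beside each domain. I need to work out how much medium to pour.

I should pour enough to patch 100 separate colonies per pair, controls included, and record the fraction that responds. My instinct was four each, but real binding can show in just 5–20% of colonies. At 5%, four blanks have probability 0.95^4, or about 81%, so my minus signs would mean almost nothing. Mixing colonies would only blur rare responders into feeble growth.

That range rests on a single protein pair and its fragments, so I'll count the whole co-chaperone first and adjust my numbers to suit.

Each colony gets a light patch on medium without tryptophan and leucine, and another on X-α-Gal medium that also lacks histidine and adenine. On day four I'll divide blue, growing patches by viable ones and run Fisher's exact test against each control.

A domain earns its plus if the excess returns after a second transformation, even with a mostly empty grid. I'll back up rare positives with pull-downs and avoid equating frequency with affinity. Zero in 100 goes down as "not detected", with a 95% ceiling near 3%.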